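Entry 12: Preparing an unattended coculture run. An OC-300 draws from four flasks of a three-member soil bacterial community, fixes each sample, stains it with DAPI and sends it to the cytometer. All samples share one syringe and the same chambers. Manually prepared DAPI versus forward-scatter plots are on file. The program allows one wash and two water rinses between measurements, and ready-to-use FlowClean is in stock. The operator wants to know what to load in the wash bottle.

The chambers that receive cleaner also incubate the next sample. FlowClean contains protease and detergent, and traces probably survive two rinses. Used neat or at 10%, it can distort fingerprints and mimic community change. Neat cleaner also removes cells little better than water.

**Action:** Load 1% FlowClean, made from 5 mL cleaner and 495 mL ultrapure water. After every measurement, flush all sample-contacting ports, chambers, tubing and the syringe, including the cytometer connection. Rinse that path twice with ultrapure water.

**Verification:** Alternate working-density culture and ultrapure water through the full staining program for about ten pairs, separately for each species. Percent carryover is 100 × blank cell concentration / preceding sample cell concentration. Expect roughly 1–4%, since this wash cannot realistically reach 0.1%. Compare fingerprints with water-only washing and manual preparation too. Keep the weakest solution that brings carryover near its minimum and leaves patterns within replicate variation.

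**Limits:** The evidence covers few organisms and little equipment, so 1% is a starting point. Continue routine cytometer maintenance cleaning.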